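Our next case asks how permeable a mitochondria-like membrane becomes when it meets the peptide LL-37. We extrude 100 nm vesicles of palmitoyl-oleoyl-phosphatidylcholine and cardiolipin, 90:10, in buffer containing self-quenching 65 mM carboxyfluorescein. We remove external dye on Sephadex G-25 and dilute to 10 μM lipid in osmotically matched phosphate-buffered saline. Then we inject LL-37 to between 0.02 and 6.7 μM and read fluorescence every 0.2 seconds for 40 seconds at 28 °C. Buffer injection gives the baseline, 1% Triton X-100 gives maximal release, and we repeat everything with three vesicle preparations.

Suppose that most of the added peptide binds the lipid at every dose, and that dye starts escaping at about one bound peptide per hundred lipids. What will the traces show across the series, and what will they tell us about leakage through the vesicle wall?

Let's convert the doses into peptide per lipid. With 10 µM lipid and most peptide bound, 0.02 µM is about 1:500, our leakage threshold falls near 0.1 µM, and 6.7 µM is about two peptides for every three lipids.

Now we compare sample and calibration. Triton can shift carboxyfluorescein fluorescence somewhat, and that error won't cancel because only the maximum contains detergent. It should be a modest scaling error, which we can check with free dye. The larger issue is that Triton gives its signal by destroying vesicles. Dye dequenches identically whether it crosses a surviving wall or the wall falls apart, so normalising cannot separate the two.

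Could destruction matter here? An LL-37 helix covers roughly 5 square nanometres, while the outer surface offers about 0.35 per lipid, counting both leaflets. We would cover it completely at roughly one peptide per fifteen lipids, or 0.7 µM. Our top dose is ten times that, with nearly four times as much peptide as lipid by mass. If most of it binds, we can hardly retain an ordinary bilayer, and peptide-lipid discs, micelles or aggregates are likely. Three preparations would simply reproduce this.

So we expect near-baseline traces below about 0.1 µM, then faster and larger rises over the next few tenths of a micromolar. At micromolar doses, we expect jumps towards the Triton level, possibly within the mixing time. Only the region near threshold can reasonably be read as leakage through intact walls, and even there the 40-second value need not be a plateau. The upper traces probably report vesicle destruction and should not be converted into permeabilities. We should locate that boundary by light scattering or cryo-electron microscopy at matching ratios, and add doses between about 0.05 and 0.5 µM.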